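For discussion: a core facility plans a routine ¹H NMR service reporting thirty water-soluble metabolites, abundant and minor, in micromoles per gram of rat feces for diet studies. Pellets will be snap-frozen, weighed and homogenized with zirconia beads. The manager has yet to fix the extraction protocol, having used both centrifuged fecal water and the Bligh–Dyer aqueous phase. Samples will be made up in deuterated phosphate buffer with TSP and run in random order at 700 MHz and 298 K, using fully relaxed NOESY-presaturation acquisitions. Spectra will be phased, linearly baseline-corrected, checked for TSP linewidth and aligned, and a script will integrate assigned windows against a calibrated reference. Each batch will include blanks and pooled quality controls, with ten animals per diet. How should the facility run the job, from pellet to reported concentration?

I want each integral to represent what was in the weighed pellet, so I start with what happens on thawing. Freezing pauses microbial enzymes without destroying them, and a warm homogenate could consume sugars and release amino acids. Beads should open most cells, but one centrifugation leaves metabolites in the wet solids, both dissolved and adsorbed. Pooled controls would share that loss and still look consistent.

Bligh–Dyer extraction suppresses enzymes and removes much of the protein and lipid. However, its aqueous phase contains methanol and is normally dried, risking the loss of short-chain fatty acids, alcohols or trimethylamine, depending on pH. Those compounds matter in diet studies. Fecal water avoids drying, but carries proteins, polysaccharides and colloidal lipid into the tube.

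That material worries me because NOESY-presaturation retains broad signals. A linear baseline cannot remove curved humps, so the script would count them as metabolite. Acetate might barely change, while a minor compound could be substantially overestimated by an amount that varies with diet. Protein can also bind TSP and inflate every result. The linewidth check should flag serious binding, but a sharp reference says little about the background elsewhere. Unequal relaxation does not concern me with fully relaxed acquisitions, and buffering and alignment should handle most peak movement.

I would use fecal water without drying and keep the planned acquisition, with two precautions. First, I would extract the solids repeatedly in ice-cold buffer and pool the supernatants, fixing the number of rounds where another recovers little. Second, I would promptly pass the extract through a cold 3 kDa filter, prewashed to remove glycerol and checked for recovery of all thirty metabolites, adding TSP afterwards. This should remove both enzymes and most broad background. Concentration multiplied by dilution and total extract volume, divided by pellet mass, then gives micromoles per gram wet weight. I am fairly confident for abundant metabolites, and less so for weak, overlapping signals.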